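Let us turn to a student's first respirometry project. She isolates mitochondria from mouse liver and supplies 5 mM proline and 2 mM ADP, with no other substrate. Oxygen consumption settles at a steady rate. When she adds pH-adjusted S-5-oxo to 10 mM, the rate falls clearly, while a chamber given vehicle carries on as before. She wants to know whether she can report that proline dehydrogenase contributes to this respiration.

The detail to notice is that these mitochondria came from liver. S-5-oxo can mislead you in mouse kidney, where 10 mM leaves proline respiration practically unchanged even though the enzyme is at work. There you would need tetrahydro-2-furoic acid, or THFA, which inhibits in both organs, because resistance to S-5-oxo cannot exclude the enzyme. Our student, however, is using a tissue in which her compound works, and she has seen it work. The ordinary reading is right, and she can finish with the inhibitor she has.

First, she chooses a steady stretch of trace before the addition and another after the response has settled. She checks that oxygen and ADP were still plentiful, since running out of either would also slow respiration.

Second, she corrects both slopes for instrument background and divides by the amount of mitochondrial protein.

Third, she calculates the fraction inhibited, which is one minus the rate after addition divided by the rate before. She does the same for the vehicle chamber, so that any drift or dilution is visible.

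Fourth, she repeats the measurement with independent liver preparations. She keeps proline at 5 mM, because substrate concentration affects how well a competing inhibitor works. She also continues to omit glutamate, malate and succinate. The first two would obscure proline's contribution, and the third would interact with it synergistically.

Finally, she reports the decrease and its variability, together with the tissue and both concentrations. She can say that proline dehydrogenase contributes to proline-supported respiration in her mouse liver mitochondria. She should not assign the remaining oxygen consumption to another enzyme, because inhibition may be incomplete, but her question does not require a complete block.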